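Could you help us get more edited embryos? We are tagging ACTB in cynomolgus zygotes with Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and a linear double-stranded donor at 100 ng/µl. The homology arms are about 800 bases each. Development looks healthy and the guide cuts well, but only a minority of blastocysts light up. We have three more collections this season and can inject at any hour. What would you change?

Most people would first delay injection to two cells, since that works so well in mice, or to four cells to suit the monkey's later genome activation. Expect either change to reduce your yield, with four cells the poorer choice. Keep your zygotes and work on the repair pathway.

1. Retain your current mix and supplement it with CasRx mRNA (100 ng/µl) and three or four guides targeting POLQ RNA (50 ng/µl each). POLQ drives microhomology-mediated end joining, which closes breaks that could have used your donor.
2. Watch for the two pronuclei from roughly six hours after sperm injection, and give 1–3 pl when you see them.
3. Use all three collections for side-by-side comparisons with control guides.
4. Check POLQ levels by quantitative RT-PCR, judge success by glowing blastocysts per embryo injected, and sequence the two junctions.

A gain of around one and a half times is a reasonable hope. The monkey evidence is sparse and ends at cultured embryos, so rely on your own controls and do not assume genomic safety.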